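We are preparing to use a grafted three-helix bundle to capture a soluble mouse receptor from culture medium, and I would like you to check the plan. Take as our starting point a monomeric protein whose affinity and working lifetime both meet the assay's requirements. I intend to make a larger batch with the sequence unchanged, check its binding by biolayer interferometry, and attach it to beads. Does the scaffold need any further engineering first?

No further engineering is needed. Extra work pays when a folded graft binds poorly. In that situation it is worth comparing single disulfides throughout the bundle, including one far from the motif, since such a pair can rescue binding in a designed three-helix protein. Your starting point is a monomer that already binds tightly enough and lasts long enough. There is nothing to rescue, and more cysteines would bring a risk of mispairing for a benefit you do not need.

Make the larger batch as planned, and confirm by size exclusion that it is monomeric. Run a concentration series on the interferometer with a reference sensor, using the receptor's natural ligand as a positive control. If that ligand gives no response, troubleshoot the assay before judging the batch. Should you want to publish an affinity, back up the surface value with a measurement in solution.

Once the batch meets your specification, couple it to the beads, check that they capture the receptor, and use the sequence you have.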